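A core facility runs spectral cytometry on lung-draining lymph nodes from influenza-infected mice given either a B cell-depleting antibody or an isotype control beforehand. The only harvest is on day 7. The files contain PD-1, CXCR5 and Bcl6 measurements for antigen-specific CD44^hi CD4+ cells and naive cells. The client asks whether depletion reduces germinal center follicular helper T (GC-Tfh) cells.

**1. Will comparing Bcl6-positive PD-1^hi CXCR5^hi frequencies answer the client?**

No. Even controls are unlikely to have GCs yet. Cells reach this gate early with the moderate Bcl6 induced by dendritic cells, much like intermediate PD-1+ CXCR5+ cells. The far higher level that requires B cells comes as GCs mature, and a positive/negative cutoff misses the distinction.

**2. How should the experiment change?**

Add a harvest near day 14. On both days, quantify GC B cells and look for GL7+ IgD-negative zones in sections. Using constant gates, obtain mean unmixed Bcl6 intensities and report them with the ratio (high − naive) / (intermediate − naive). The raw values matter because depletion may also alter intermediate cells. Count cells as GC-Tfh only when their Bcl6 is clearly above intermediate and the mice have GCs.

**3. What must be checked before interpreting the treatment effect?**

Confirm that the control ratio moves from approximately 1 to well above 1 as GCs develop. Results vary between laboratories, so the facility should establish that pattern in a pilot.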